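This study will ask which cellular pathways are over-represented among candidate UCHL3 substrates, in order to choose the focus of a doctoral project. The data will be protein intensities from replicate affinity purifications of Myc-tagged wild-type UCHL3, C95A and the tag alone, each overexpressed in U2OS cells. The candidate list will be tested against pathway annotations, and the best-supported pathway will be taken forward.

**Candidate definition.** Each bait will be contrasted with the tag control. Proteins enriched at least twofold at a 5% false discovery rate in either contrast will enter the list. Enrichment in C95A over wild type will not be required.

**Rationale.** In this system, wild-type UCHL3 recovers Ku80 and DNA-PKcs, whereas C95A loses both, although Ku80 is a substrate in vitro. The two belong to one repair complex, so a filter favouring the mutant would remove related proteins together and could understate their pathway. The reason for this loss, and whether it affects other partners, remain unsettled.

**Pathway testing.** Over-representation will be assessed on the combined list, with all quantified proteins as background and correction for multiple testing. The bait supporting each protein will be recorded. Results will be described as pathways of binding partners, because association does not establish deubiquitylation.

**Follow-up.** We will select the leading pathway with wild-type-only binders counted in full, and test its candidates for ubiquitin removal by GST-UCHL3 against GST alone.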